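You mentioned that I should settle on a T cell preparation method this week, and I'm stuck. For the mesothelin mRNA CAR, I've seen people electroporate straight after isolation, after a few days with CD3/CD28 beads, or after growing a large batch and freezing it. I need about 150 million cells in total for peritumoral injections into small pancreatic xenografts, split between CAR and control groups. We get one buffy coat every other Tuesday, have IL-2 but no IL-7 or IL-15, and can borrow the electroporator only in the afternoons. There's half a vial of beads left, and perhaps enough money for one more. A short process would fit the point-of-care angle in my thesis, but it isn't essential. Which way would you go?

I'd expand one large batch and freeze it, giving you one donor throughout and flexible electroporation times.

1. Buy the extra beads and activate 20 to 30 million T cells at 1:1, with 100 IU/mL IL-2.
2. Remove the beads around day 4 and keep cells at 0.5 to 1 million/mL.
3. Freeze aliquots around day 10, aiming for 400 million to cover thawing and electroporation losses.
4. Thaw, rest overnight, electroporate CAR and mock cells in the afternoon, and inject next morning after checking expression. Rehearse with one vial first.

Fresh resting cells best suit your point-of-care angle, but despite weaker killing in vitro, they can clear minimal residual tumor without a CAR when injected locally, masking CAR benefit. Expansion seems to reduce this. It may not affect intact tumors, so pilot mock cells against saline, and measure CAR benefit in the first week.

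Brief activation needs more beads and ties dosing to deliveries. Save some unstimulated cells for a small in vitro comparison for the thesis.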